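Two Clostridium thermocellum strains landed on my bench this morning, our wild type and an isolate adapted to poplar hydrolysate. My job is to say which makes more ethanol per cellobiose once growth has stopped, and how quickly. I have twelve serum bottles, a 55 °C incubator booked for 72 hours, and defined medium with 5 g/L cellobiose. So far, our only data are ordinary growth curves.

The usual way to stop growth is to omit nitrogen, but this organism then tends to stall after about 24 hours, leaving half its cellobiose. Ammonium may activate its pyruvate-forming enzymes, although that is unproven. I would risk underrating both strains.

I will therefore leave the urea alone and restrict sulfur. Sodium sulfate comes out, any bulk magnesium sulfate becomes chloride, and cysteine goes from 0.1 to 0.01 g/L. With so little reductant, I must deoxygenate thoroughly. Anaerobically washed cells go in at OD600 0.6 to 0.7 and should plateau near twice that, which marks time zero. Each strain also gets a complete-medium control and a sugar-free one to reveal products from glycogen.

I will assay cellobiose, glucose, ethanol, acetate and lactate. Subtracting half the moles of released glucose from the moles of cellobiose consumed gives the amount fermented, my denominator for yield. Activity fades quickly at 55 °C, so I will compare rates per biomass over matching intervals.

This recipe comes from one laboratory, so a pilot must show that both strains keep fermenting past the first day.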